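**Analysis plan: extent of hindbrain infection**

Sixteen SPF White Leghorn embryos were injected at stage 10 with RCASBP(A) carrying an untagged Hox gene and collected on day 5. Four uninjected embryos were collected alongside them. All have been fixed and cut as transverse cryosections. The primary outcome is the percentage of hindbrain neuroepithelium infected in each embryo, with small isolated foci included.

The usual first choice would be Gag staining, checked against the uninjected embryos. However, endogenous Gag is common in SPF chicks, mimics infected clones and varies among flockmates, so four negatives cannot validate the rest. We will instead measure the area positive for subgroup A envelope, which the endogenous subgroup E loci lack. We will use anti-A serum or, failing that, a subgroup-specific gp85 in situ probe. Because the serum has little supporting evidence, we will first confirm that it labels known infected tissue and spares uninjected Gag-positive tissue.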